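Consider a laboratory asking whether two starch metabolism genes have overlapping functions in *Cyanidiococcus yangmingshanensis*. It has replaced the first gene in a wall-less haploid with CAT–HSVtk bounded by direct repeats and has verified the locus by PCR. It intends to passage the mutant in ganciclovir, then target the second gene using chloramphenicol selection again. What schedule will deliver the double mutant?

A schedule built on that passage would send chloramphenicol-resistant cells into the second transformation. Ganciclovir, although effective in *Galdieria*, inhibits CAT–HSVtk *Cyanidiococcus* only weakly. Cells retaining the first cassette would dominate and later survive selection whether or not the second gene had been replaced.

The essential change is to use 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine). HSVtk phosphorylates it to 5-FdUMP, which blocks thymidylate synthase. Carriers die, while the rare cells that have lost the cassette by recombination between the repeats can multiply. Take care when ordering, as 5-fluorouracil and 5-fluoroorotic acid are different compounds.

1. On day 0, move the single mutant into acidic liquid MA medium containing 10 µg/mL 5-FdU, about 41 µM, and no chloramphenicol.
2. Start an untreated mutant culture and treated and untreated wild type alongside it. The recommended dose and timing derive from one haploid background, so include twofold steps above and below the dose if the strain or medium is new.
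3. On day 7, look for death of most treated mutant cells and survival of wild type. Continue with a concentration that achieves both. If all concentrations merely retard growth, test another HSVtk substrate.
4. Leave the seemingly dead culture in the incubator. Outgrowth is expected near day 21.
5. Isolate clones. Require an excision-sized product with flanking primers and no product with cassette-specific primers.
6. Confirm that each candidate is sensitive to chloramphenicol. A kinase mutant can escape 5-FdU while retaining CAT, which would spoil the next selection.
7. Expand a verified clone, transform it with the second construct, and genotype both loci in the resulting resistant clones.

Allow roughly three weeks between transformations for counterselection, plus time for cloning, verification and expansion.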